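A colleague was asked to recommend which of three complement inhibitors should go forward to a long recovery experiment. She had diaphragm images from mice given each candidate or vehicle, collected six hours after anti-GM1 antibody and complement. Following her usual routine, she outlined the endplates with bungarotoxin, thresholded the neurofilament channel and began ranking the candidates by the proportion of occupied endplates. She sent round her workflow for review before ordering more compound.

The order should wait, because this ranking could discard the best candidate. Six hours after this injury, neurofilament may lie in pieces that still pass the threshold, making a useless compound look as good as a protective one.

She should code the files, pick 100 or more endplates per mouse from the bungarotoxin channel, and sort their terminals into continuously branched, fragmented or unstained, checking gaps in depth. The candidates should then be ranked on each mouse's percentage of continuously branched terminals, with both other classes kept in the denominator as injured.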